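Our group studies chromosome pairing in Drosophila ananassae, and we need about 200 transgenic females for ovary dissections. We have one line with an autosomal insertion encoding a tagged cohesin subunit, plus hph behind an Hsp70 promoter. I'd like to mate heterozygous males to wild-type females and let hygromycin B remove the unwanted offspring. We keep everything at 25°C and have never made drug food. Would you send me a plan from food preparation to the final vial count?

Build heat induction into the selection. At 25°C, Hsp70 may leak enough for markers such as nptII but too little for hph. Hygromycin can then kill carriers too, and lowering the dose risks admitting non-carriers.

1. Design a pilot containing your cross and pure wild type. Test each on vehicle and a range of doses, both with and without heat shock, using four vials per condition.
2. Dry 8 mL of food per vial overnight. Poke about 20 holes three-quarters deep, add 160 µL of aqueous drug at 50 times the final concentration, and allow 48 hours for soaking. Vehicle vials receive water.
3. Add three mating pairs per vial on day 0 and incubate at 25°C.
4. After 24 hours, stand the vials assigned to heat in a 37°C bath for 30 minutes. Submerge them only three-quarters, so that eggs and larvae warm up while the parents have a cooler refuge. Return them to 25°C.
5. Repeat on days 3, 5 and 7, then remove the parents from all vials.
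6. Collect and count emerging adults through day 21.
7. Calculate relative survival as adults on drug divided by adults on vehicle with the same heat treatment.
8. Choose the lowest dose that kills every non-carrier without appreciable carrier loss. Your cross should give about 50%, with all survivors positive by PCR. A much lower value points to insufficient induction or too much drug.
9. Multiply heated vehicle yield per vial by one quarter and by the fraction of carriers surviving. That fraction is about twice the relative survival when there are no escapers. Divide 200 by the product, and add vials to cover infertile crosses.

This schedule comes from melanogaster and is not a proven optimum, and the hygromycin evidence is limited to one cassette at one site. Compare heated and unheated vehicle vials to check that ananassae tolerates it. If unheated carriers survive the selective dose fully, you can omit the shocks.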